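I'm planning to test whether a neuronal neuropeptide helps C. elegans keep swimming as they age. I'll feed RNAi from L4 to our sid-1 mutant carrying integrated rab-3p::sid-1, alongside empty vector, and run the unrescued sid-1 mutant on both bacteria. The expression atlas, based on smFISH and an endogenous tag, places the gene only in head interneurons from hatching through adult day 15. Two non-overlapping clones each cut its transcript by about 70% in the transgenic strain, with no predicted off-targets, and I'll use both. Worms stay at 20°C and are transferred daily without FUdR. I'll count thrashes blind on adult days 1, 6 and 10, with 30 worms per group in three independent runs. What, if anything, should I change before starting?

Your main comparison is between RNAi and empty vector within the transgenic strain. Those worms share the sid-1 mutation, the integration site and the extra neuronal SID-1, so any effect these have on swimming is present on both sides. The two strains may well age differently, but that matters little when each has its own vector control.

The food does differ, since one lawn makes your double-stranded RNA and the other does not. If a clone were simply a poorer diet, the unrescued mutant should show that too, and you already have it on both bacteria. An unintended target is unlikely to be shared by two non-overlapping clones with no predicted matches.

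A more serious thought is that the rab-3 promoter might allow some RNAi outside neurons, perhaps in the intestine. For a widely expressed gene, that would weaken a claim about neurons. Here, both smFISH and an endogenous tag place the gene only in head interneurons, through an age beyond your last measurement. Leaky RNAi elsewhere should have nothing to silence, so another tissue-specific strain would add little.

Neurons can resist feeding RNAi, but you have measured about 70% knockdown in this strain. The remaining transcript could supply enough peptide, which would limit what a negative result means without undermining a positive one. Starting at L4 spares most of development, although stored peptide may linger on day 1, so a normal count then would not prove the peptide is unnecessary in young adults.

Daily transfers are the same for every group, and omitting FUdR avoids a drug that can itself alter ageing. Blind counting protects against expectation, and three independent runs guard against one odd batch of plates.

I would start without changing the design. Judge the result by whether both clones steepen the decline relative to vector in the transgenic strain and not in the unrescued mutant, treating runs as the replicates. I am confident this is a sound test, though whether the peptide matters remains open.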